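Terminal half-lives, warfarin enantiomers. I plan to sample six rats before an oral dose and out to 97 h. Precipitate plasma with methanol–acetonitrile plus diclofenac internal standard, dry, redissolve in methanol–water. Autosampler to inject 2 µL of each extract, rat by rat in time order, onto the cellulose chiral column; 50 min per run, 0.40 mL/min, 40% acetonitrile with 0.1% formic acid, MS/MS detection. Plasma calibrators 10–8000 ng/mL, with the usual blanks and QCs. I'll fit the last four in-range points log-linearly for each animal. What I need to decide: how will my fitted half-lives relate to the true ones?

A half-life depends only on slope, so I'm looking for errors that change across the last four points. Injecting in time order does align instrument drift and extract ageing with sampling time, and the batch will last days. But each rat's four points are injected within 2.5 hours. Even a 20% drift in analyte-to-diclofenac response over 50 hours gives only about 1% across them, against a severalfold concentration decline.

Carryover could flatten the tail, but each late sample follows one only modestly higher. Roughly 0.1% carryover from a fourfold higher sample adds 0.4%, which is negligible.

I also wonder whether those points represent one phase. Oral absorption should be long finished, although saturable binding to warfarin's liver target can produce a slower tail at very low concentrations. If that substantially affects the fitted range, it should show as curvature, and any phase below 10 ng/mL is outside this measurement.

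I expect the fitted half-lives to match the true ones over the measured range, with ordinary scatter and no appreciable bias from run order. I'd keep the plan, choosing the four points separately for each enantiomer, since R-warfarin will probably fall below range first in rats.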